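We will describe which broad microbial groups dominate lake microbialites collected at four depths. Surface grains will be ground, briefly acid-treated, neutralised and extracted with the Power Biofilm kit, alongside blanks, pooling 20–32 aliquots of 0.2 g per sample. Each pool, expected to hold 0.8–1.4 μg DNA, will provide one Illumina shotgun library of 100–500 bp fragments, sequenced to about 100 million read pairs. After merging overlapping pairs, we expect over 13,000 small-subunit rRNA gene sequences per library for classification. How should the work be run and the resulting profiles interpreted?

The groups with the largest shares of rRNA gene sequences will be read as dominant at each depth, after checking the blanks for contaminants. With 13,000 sequences, a group at 20% has a counting uncertainty of roughly one percentage point, and pooling 20–32 aliquots averages out much of the patchiness among grains.

Could relying on one library distort that picture? Library preparation would have to favour some broad groups severalfold to turn a minor one into a dominant one. That is mainly a risk with scant, heavily amplified DNA, whereas about a microgram needs little or no amplification. Fragmentation is largely indifferent to taxon, the 100–500 bp window is ordinary, and all four samples receive the same treatment. Any remaining bias might swap two nearly equal groups, but should leave the overall pattern intact.

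We will therefore prepare the four libraries together, sequence them with the blanks, and report phylum and class percentages as shares of recovered rRNA genes. One library per pool is enough to identify the dominant groups.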